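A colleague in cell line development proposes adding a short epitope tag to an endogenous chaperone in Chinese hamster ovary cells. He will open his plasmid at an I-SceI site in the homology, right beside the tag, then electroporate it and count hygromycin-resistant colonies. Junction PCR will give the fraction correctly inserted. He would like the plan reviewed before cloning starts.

The step to reconsider is opening the plasmid. At HPRT in electroporated human HT1080 cells, doing so gives roughly threefold fewer resistant colonies than delivering the circle together with an I-SceI expression plasmid. Correct insertions also form a smaller fraction, sometimes zero. Whether a hamster chaperone gene behaves the same way is an open question, but the design is similar enough to make cutting inside the cell his starting point.

He should begin with 10 micrograms of uncut donor and 12.6 to 13.3 micrograms of nuclear-localized I-SceI plasmid in 0.8 mL, using pulse settings suited to his cells. He should also separate the site from the tag by 0.5 to 1.2 kb. In the human system, edits beside the cut are often missing from otherwise correct clones.

Targeting there runs near one per thousand resistant colonies, so he should screen several thousand to learn his own rate, testing both junctions and sequencing the tag. I recommend proceeding with the site moved and the donor left intact.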